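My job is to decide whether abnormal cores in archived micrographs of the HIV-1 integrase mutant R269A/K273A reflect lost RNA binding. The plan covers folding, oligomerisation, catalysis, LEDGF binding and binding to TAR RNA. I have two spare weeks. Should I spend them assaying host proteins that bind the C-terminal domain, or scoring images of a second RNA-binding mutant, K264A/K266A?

The argument treats an altered patch of protein as though it had a single job. But functions often share parts, so damage aimed at one takes out others, and the intended target gets blamed for everything.

I remember something similar with the kinase S6K1. A drug meant to stop its catalysis also raises its phosphorylation, possibly removing a form with a separate, non-catalytic role. The drug's effects therefore can't prove a need for catalysis.

What else uses my patch? The host protein INI1/SMARCB1 needs the same residues as TAR, and both double mutants impair the two interactions about equally. A second set of images would just repeat the ambiguity while making me surer about RNA. My controls wouldn't warn me, since a folded, active enzyme can lack this contact and LEDGF binds elsewhere.

So the fortnight goes to binding assays. I'll test the GST-tagged domain against INI1 residues 183–304 and biotinylated TAR in parallel Alpha proximity assays, at about 100 mM NaCl and below saturation. W235F should keep both interactions and W235E lose both. Unless my mutant unexpectedly retains INI1 binding, I'll write only that normal cores need this shared surface.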